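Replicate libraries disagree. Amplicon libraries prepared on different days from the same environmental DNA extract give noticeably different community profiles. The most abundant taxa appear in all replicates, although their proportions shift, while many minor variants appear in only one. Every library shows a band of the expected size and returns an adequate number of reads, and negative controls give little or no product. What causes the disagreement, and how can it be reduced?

The likeliest cause is too few amplifiable template molecules combined with too many cycles. Rare templates enter each reaction by chance, and early random differences are then amplified. A good band and plenty of reads reveal neither problem.

1. Low input or inhibition makes real taxa drop out. Run qPCR on neat and tenfold diluted extract. A shift well below 3.3 cycles indicates inhibition, so dilute or clean up. Late amplification with normal spacing means scarce template, so add more, ideally at least 10,000 target copies, and pool three reactions.
2. PCR errors and chimeras create variants unique to one library, recognisable as near copies or mosaics of abundant sequences. Use generous extension and about 25 cycles, then denoise and remove chimeras. Software misses many chimeras, so if mosaics persist, compare polymerases on a mock community. High fidelity means fewer base errors but does not predict chimera formation.
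3. Differences between days shift proportions systematically. Keep the enzyme lot, cycler, annealing temperature and bead ratio fixed, and mix thawed extract thoroughly.

First compare the existing libraries at equal depth, since some rare variants will differ through read sampling alone. Then sequence triplicates at two template inputs on two days, alongside a mock community. Improvement with more input implicates template sampling, unexpected mock variants reveal artefacts, and grouping by day indicates handling.

If DNA is limiting, index replicates separately, retain variants seen in at least two of three, and avoid interpreting absences among rare taxa.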